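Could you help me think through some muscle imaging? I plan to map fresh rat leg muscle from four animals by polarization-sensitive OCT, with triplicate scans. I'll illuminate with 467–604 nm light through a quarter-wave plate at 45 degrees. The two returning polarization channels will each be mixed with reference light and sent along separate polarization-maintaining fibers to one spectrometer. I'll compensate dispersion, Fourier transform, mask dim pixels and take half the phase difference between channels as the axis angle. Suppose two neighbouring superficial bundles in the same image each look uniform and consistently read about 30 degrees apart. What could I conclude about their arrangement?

Let's start with what the phase measures. Aligned muscle fibers act as a linear retarder. With circular illumination, the phase difference between the returning channels is twice the axis angle plus an instrumental offset, so our bundles differ by about 60 degrees in measured phase.

Could the separate optical fibers create that difference? Each channel has already met its reference, so fiber delay affects sample and reference light together and drops out of the fringe. Any remaining fixed offset cancels when we compare neighbours in one image. The quarter-wave plate is less ideal, since even a simple zero-order plate departs from 90 degrees by roughly 12 degrees at our band edges. But those errors have opposite signs and largely average out. Where both channels are bright, we might expect a few degrees of axis error, far short of 30.

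Next we ask what the tissue adds. Accumulating retardance can flip the calculated axis by 90 degrees, at a depth of very roughly 50–100 µm in muscle at these wavelengths. Comparing opposite sides of a flip could make a true 60-degree separation read as 30. However, flips appear as depth bands, and our regions are superficial and uniform. Masking also removes the dim pixels where phase is unreliable.

Finally, could preparation change the apparent axis? We have no fixative or stain to alter the structure. Surface moisture is isotropic, and blood and myoglobin mainly dim both channels. Overlying fascia is birefringent, but a layer strong enough to dominate should be visible in the structural image.

We can conclude that the two bundles really run in different directions, about 30 degrees apart as projected onto the plane perpendicular to the beam. That describes their arrangement as the sample lies. Their absolute anatomical directions would need a reference of known orientation, and this angle does not give their tilt into the tissue.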